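A match of just 19 nucleotides can let a double-stranded RNA silence an unintended gene. That is possibly why a non-targeting control in an RNA interference screen can lower reporter expression. Hits that lower it equally then seem to leave expression alone, and survive the very filter meant to remove them.

My reading on Cas9 has a similar twist. Control clones can emerge from selection with much less target protein than their parents, for no known reason. A knockout compared with them may appear to change little. Both controls have quietly received something like a share of the treatment.

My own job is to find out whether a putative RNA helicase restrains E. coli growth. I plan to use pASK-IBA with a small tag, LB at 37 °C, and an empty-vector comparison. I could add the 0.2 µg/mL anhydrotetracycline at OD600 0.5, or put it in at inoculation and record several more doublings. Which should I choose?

Either way, my control gets a plasmid and a drug, and whatever growth those cost will vanish into the baseline. The induced empty vector sits where the control RNA and the selected clone sit, and the helicase where the hit and the knockout do. With a sluggish baseline I could write off a real inhibitor.

The analogies can't tell me which schedule is safer. That comes from experience with these vectors: inducer at inoculation can slow cells carrying the empty plasmid, though plasmid-free cells are fine, whereas induction at 0.5 avoids this and still shows growth arrest. The effect is unexplained, and the evidence comes from one strain.

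So I'll wait. I'll grow three cultures per plasmid from 0.05 to 0.5, split them into inducer and solvent, and read every 30 minutes. At two hours I'll calculate doublings as log2(final OD / OD at induction). Provided the empty-vector halves overlap, I'll test whether induction costs the helicase strain more doublings than it costs the control.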